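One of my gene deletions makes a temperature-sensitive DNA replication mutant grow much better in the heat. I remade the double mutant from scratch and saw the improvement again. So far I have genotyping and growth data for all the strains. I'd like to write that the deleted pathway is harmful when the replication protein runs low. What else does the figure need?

It needs evidence that the protein still runs low. Such mutants can acquire suppressors that stabilize it, and remaking the strain repeats the selection. Warm wild type, the single mutant and both scored doubles to restrictive temperature until the single mutant loses the protein, then blot with a loading control. If the doubles keep it, report that and hold back your pathway sentence. If they lose it too, confirm that rescue follows the deletion through a cross, reverses on add-back and appears with another deletion in that pathway.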